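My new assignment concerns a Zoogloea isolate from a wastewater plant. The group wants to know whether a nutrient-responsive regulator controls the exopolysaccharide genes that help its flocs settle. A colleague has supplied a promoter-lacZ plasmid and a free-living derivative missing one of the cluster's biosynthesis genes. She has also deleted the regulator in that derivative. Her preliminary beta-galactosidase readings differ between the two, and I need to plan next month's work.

We want to understand flocs, yet neither strain can form one. I can't assume that their common defect drops out of the comparison. With polymer production blocked, the regulator could have an influence on this promoter that it scarcely has otherwise. I know of no evidence for that in Zoogloea, but four strains will tell me.

My priority is therefore to delete the regulator in the original isolate and put the plasmid into both that mutant and its parent. They will determine what I say about flocs.

I'll culture both pairs simultaneously in flocculation medium, homogenize whole flasks, and see whether subsamples match. Stubborn flocs would mean lysing thoroughly and dividing activity by lysate protein throughout.

Then I'll tabulate relative and absolute changes for each pair and test regulator × background in a two-way ANOVA of log activity. A response restricted to the free-living cells needs fresh constructs, and if it recurs, I'll report that restriction. Should the floc formers barely respond, I'll investigate other matrix components with their own knockouts and reporters.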